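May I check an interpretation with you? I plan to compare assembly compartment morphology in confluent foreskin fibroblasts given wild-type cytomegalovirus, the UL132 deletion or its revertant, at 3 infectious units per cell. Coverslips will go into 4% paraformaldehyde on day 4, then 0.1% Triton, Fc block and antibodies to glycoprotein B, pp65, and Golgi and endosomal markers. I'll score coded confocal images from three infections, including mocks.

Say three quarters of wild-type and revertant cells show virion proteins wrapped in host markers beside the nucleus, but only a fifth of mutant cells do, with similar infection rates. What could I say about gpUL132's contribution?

The day 4 fixation catches my eye, because one time point can't separate a compartment that forms late from one that never forms. Would that change your conclusion? At 3 infectious units per cell, about 95% of cells should be infected from the outset, so you aren't relying on spread, and infection rates match. The compartment is normally recognisable by about day 3, so day 4 is a fair time to ask. Your glycoprotein B and pp65 staining also shows whether the scored cells have made virion proteins to put there. Even if mutant cells caught up later, a fall from three quarters to a fifth at this stage would still be a substantial defect in forming it.

The revertant ties that defect to the deletion, and coded scoring across three infections makes it credible. So I'd say gpUL132 is needed for efficient formation of a normally organised assembly compartment in these fibroblasts, as assessed on day 4. “Efficient” is the right word, since a fifth of mutant cells manage it.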